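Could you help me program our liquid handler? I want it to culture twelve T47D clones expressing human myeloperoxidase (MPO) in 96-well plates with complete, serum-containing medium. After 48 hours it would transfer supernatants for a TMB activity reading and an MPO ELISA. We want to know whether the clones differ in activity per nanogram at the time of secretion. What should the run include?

The most important addition is a daily feed with catalase. In microwells, as in flasks, hydrogen peroxide irreversibly disables secreted MPO even in complete medium. The ELISA still detects it, and you cannot count on equal losses among clones, so an unprotected run could misrank them.

At hour 0, have the robot supply every well with medium containing 0.5 µM catalase. T47D cells tolerate this, although it is only a starting dose. At hour 24, replace it with fresh medium of the same composition. At hour 48, harvest and add 50 nM catalase as a precaution. The harvest addition cannot substitute for the feeds, since the damage occurs in the incubator.

Next, transfer samples to high-binding plates coated with 2 µg/mL polyclonal anti-MPO. After capture, schedule a wash to remove catalase, which would consume the assay's peroxide, and then 30–45 minutes with TMB. Assign different wells to the ELISA and include purified MPO curves for both assays.

If activity per nanogram stays well short of the standard's, rerun with more catalase in the feeds.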